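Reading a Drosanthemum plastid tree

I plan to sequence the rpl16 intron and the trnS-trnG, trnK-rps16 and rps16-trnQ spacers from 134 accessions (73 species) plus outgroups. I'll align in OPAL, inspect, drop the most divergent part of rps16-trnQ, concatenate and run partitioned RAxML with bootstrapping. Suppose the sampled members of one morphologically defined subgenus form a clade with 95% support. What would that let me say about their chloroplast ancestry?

If this clade turned out to be wrong despite 95% support, where would I look? The bootstrap resamples columns of my alignment, so it can't see mistakes in the alignment itself. Noncoding plastid DNA contains repeats, slippage-prone runs and small hairpin inversions, and a recurrent inversion aligned base by base can masquerade as several shared substitutions. Among closely related Drosanthemum species, a few such columns could support a short branch. But to create this clade, the artefact would have to supply most of its signal and also happen to follow a subgenus defined independently by morphology. With the alignment inspected and the most divergent stretch removed, I think that is unlikely. Seeing the supporting changes spread across several regions would settle it.

Next I wonder about hybridization and incomplete lineage sorting. All four regions are linked on a genome that is usually maternally inherited, so they could agree perfectly and still differ from the species history. That is a real possibility in a young radiation. However, my question is about chloroplast ancestry, and a captured chloroplast still has a genealogy that these markers trace. The linkage is also what makes concatenating them appropriate.

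Finally, could the root fall inside the group and mislead me about monophyly? That would require the outgroups to attach to the wrong part of the tree, and with reasonably close relatives I have no particular reason to expect it.

I could therefore say, with strong support, that the chloroplasts of the sampled members descend from a common ancestral plastid lineage not shared with the other sampled accessions. In other words, they are monophyletic in the plastid tree, in agreement with the morphological subgenus. I would keep that statement to the sampled plants, and would want nuclear data before extending it to monophyly of the species themselves.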